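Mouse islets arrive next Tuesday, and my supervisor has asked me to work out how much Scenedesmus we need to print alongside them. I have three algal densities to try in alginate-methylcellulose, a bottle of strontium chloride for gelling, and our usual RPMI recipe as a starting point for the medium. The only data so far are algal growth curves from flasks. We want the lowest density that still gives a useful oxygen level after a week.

Ranking densities only makes sense if the algae survive print day. My instinct would be to get the islets out of strontium and into their medium fast, but that direct move can set Scenedesmus dying over the next few days with no early sign. I might then decide that even the highest density was too low. The essential addition is a five-minute bath in TRIS-phosphate (TP) algal medium straight after gelling.

On Monday I'll make the TP, substituting 0.75 g/L sodium nitrate for ammonium chloride to spare the islets. The culture medium will be 75% RPMI and 25% TP, with serum, other supplements and algal trace elements each at full final concentration. Going half and half would cost mammalian viability. Our penicillin/streptomycin would damage the algae, so I'll use 100 µg/mL ampicillin.

On Tuesday I'll work in this order.

1. I'll print an algal border around each islet patch, keeping contact minimal, as there are early hints that touching harms the algae.
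2. I'll gel the prints in 70 mM SrCl₂ for ten minutes and pipette it away.
3. With TP already at hand, I'll cover them completely at once and give them the full five minutes. Squirting it on and off would rescue very little. I won't improvise with saline, since the reason for the protection is unknown.
4. I'll exchange the TP for culture medium.
5. I'll incubate at 37 °C with 5% CO₂ and about 100 µmol photons/m²/s of 590–660 nm light. Continuous white light would endanger the beta cells.

Our strain may differ from the only one this is known to help, so I need no-bath and TP-only controls. On days one, four and seven I'll note greening, read oxygen and calculate Y(II) = (Fm′ − F)/Fm′ from the steady light-adapted signal, F, and the saturated signal, Fm′. I won't reject a density for a weak first yield, given that recovery may need four to seven days.

Islets are said to tolerate the bath, but I'll verify that by staining bathed and unbathed ones. Their stimulation index alone can't tell me how many are alive.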